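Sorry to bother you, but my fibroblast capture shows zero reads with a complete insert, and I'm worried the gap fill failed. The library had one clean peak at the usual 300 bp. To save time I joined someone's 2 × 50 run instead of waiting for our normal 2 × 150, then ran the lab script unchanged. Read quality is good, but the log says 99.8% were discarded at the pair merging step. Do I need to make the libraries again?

No, keep your libraries. This is almost certainly a read length problem, and the clean peak at your usual 300 bp is good evidence that the gap fill worked, since empty probes would give a shorter product.

After subtracting adapters, a 300 bp library typically has around 160 to 180 bp to sequence. Two 150 base reads overlap across that, but two 50 base reads cannot meet. The script therefore discards them at merging and reports no complete inserts.

What to do next depends on what you need:

- To confirm the capture, skip merging and align the raw reads as pairs with your usual aligner, extracting any UMIs first. Most pairs should land on your targets at the expected spacing, with genomic sequence continuing beyond the probe arms.
- If you only need target counts or sites near the ends, these data may be enough. Mask the arms before calling anything, as their sequence comes from the probe. That may leave only 20 to 30 informative bases per read.
- If you need the whole insert, put the same libraries on the next 2 × 150 run and use the script unchanged. Keep them at −20 °C and requantify before pooling.

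Don't loosen the merging settings, because that would only create false overlaps. The 0.2% that passed are probably short by-products or chance matches.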